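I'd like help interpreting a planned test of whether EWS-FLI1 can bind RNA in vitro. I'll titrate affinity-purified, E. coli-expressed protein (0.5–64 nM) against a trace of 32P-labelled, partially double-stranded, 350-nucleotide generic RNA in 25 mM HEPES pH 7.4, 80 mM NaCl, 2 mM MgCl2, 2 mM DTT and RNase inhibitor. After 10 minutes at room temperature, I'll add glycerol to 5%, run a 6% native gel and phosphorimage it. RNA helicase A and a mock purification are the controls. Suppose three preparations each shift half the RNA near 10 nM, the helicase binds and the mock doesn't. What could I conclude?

A mobility shift shows that something in the preparation forms a complex with the RNA that survives electrophoresis. With the probe at trace concentration, the midpoint gives an apparent affinity, leaving the questions of whether the buffer creates the interaction and which protein is responsible.

Low salt can encourage electrostatic sticking to RNA. However, 80 mM NaCl with the HEPES and magnesium gives an ionic strength of roughly 0.1 M, only modestly below the physiological 0.15 M or so, and quite ordinary for a binding assay. Raising the salt might weaken binding severalfold, or perhaps tenfold for a strongly electrostatic interaction. Reducing a 10 nM interaction to insignificance would take a change of hundreds of times or more, which is unlikely over that interval. Electrostatic contacts are also a normal part of real RNA binding.

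A bacterial contaminant is the other candidate. One present at a few percent would need subnanomolar affinity, and would have to appear at similar levels in three preparations while being absent from the mock. A contaminant carried along by EWS-FLI1 itself is not strictly excluded, but is a much less likely explanation. An antibody supershift would confirm the identity if needed.

The supported conclusion is that recombinant EWS-FLI1 binds this RNA in vitro, with half-maximal binding near 10 nM under these conditions. The helicase shows that the assay works, and the mock argues against purification background. The value is an apparent affinity, since a 350-nucleotide RNA may offer several sites and the active fraction of protein is unknown. Sequence specificity, preference for single- or double-stranded regions and binding in cells remain separate questions, but the question posed would be answered yes.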